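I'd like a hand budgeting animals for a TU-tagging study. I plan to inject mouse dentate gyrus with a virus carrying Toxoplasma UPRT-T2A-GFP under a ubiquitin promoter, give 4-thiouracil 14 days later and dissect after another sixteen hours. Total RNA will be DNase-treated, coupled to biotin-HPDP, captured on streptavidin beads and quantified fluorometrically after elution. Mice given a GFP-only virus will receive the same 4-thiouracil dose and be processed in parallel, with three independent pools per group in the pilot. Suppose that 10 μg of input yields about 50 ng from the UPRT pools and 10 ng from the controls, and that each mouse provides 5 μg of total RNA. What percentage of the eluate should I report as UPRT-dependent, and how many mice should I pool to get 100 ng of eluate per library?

UPRT converts 4-thiouracil into a nucleotide that is incorporated into new RNA, which biotin-HPDP then tags for capture. Your GFP-only mice measure everything recovered without the enzyme, including endogenous incorporation and nonspecific binding, so the difference between groups is the UPRT-dependent yield. T2A leaves a short peptide on UPRT, which could in principle reduce its activity, but a fivefold yield over control shows that the construct labels RNA, and any loss of efficiency is already included in your numbers.

The UPRT-dependent share is (50 − 10)/50, so report about 80%, with the spread across your three independent pools.

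You recover 5 ng of eluate per μg of input, so 100 ng requires 20 μg of total RNA. At 5 μg per mouse, that means four mice per library, giving roughly 80 ng of UPRT-dependent RNA and 20 ng of background. Three replicate libraries would take twelve UPRT mice. Four per pool meets the target exactly, so budget five if you want room for a missed injection or RNA used in quality checks, which would give about 125 ng.

Controls matched at four mice per pool will yield only about 20 ng each. If you sequence them, use a low-input library preparation for both groups, since reaching 100 ng would take twenty control mice per library.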